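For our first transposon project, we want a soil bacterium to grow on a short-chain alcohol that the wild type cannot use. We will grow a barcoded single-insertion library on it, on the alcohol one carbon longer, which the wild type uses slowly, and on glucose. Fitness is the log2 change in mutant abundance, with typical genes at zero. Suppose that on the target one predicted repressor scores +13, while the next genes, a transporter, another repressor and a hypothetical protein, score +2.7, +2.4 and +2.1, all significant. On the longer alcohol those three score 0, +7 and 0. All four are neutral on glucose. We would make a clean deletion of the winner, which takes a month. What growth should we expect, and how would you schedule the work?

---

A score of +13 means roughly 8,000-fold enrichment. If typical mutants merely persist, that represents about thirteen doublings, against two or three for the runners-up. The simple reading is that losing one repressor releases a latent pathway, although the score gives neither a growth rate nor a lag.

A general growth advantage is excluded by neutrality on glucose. Whether one deletion is sufficient is a separate question. Thirteen doublings over a long incubation could be very poor growth, and would still overwhelm competitors that do not divide. Since each mutant carries only one insertion, the screen cannot show how much faster a combination would be.

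Is there a candidate for a remaining bottleneck? The second repressor scores +7 on an alcohol only one carbon longer, is neutral on glucose, and also gains significantly on the target. It therefore probably restrains a step that both alcohols use. Its +2.4 was measured with the main block still in place, so it could badly understate the benefit of removing it afterwards. Even a deletion that gives no visible growth alone might be an important partner. The transporter and hypothetical protein have no such corroboration and can be deferred.

There is thus a real risk that deleting the winner gives only marginal growth. The double mutant has the better prospect, although complementary roles remain an inference, and an extra construct now costs much less than restarting in a month.

Both single deletions and the double should be scheduled from the first day, with the second deletion introduced into whichever strain is ready first, without waiting for a growth result. Replicated growth curves beside the wild type on both alcohols should then decide which strain to keep.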